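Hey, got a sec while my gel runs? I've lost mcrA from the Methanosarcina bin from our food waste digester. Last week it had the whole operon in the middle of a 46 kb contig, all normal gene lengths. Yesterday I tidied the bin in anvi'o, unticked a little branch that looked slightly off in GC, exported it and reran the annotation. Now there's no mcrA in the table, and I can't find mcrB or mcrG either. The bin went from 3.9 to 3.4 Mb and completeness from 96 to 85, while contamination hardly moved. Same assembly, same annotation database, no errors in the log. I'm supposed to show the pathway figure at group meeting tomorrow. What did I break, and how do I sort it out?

You almost certainly removed the mcr contig with that branch. Losing 11 points of completeness with little change in contamination means it was mostly real Methanosarcina, whose GC varies along the genome.

Find the 46 kb contig's name in last week's annotation and search for it in the new FASTA. If it's absent, restore the branch in anvi-interactive, or reimport your old collection if you saved it, since anvi-refine only shows what's still in the bin. Keep contigs whose coverage and taxonomy match the rest, save under a new collection name, then export and reannotate. You should be back near 3.9 Mb and 96%.

For tomorrow's figure, last week's annotation is fine to use.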